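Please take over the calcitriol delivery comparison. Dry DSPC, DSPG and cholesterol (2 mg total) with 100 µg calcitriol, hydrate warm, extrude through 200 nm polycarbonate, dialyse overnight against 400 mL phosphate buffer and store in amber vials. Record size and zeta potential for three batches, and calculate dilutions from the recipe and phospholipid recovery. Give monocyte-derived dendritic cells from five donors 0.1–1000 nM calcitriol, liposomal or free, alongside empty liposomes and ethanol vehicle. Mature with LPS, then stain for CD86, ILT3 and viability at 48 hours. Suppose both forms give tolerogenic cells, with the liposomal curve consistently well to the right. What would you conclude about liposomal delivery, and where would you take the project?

Let's start with what CD86 and ILT3 report: calcitriol reaching the vitamin D receptor, by whatever route. A rightward shift could mean that rigid DSPC bilayers release drug slowly, or that cells take them up poorly. But we would see the same curve if delivery were perfectly good and the vials simply held less drug than we thought.

Our dose axis assumes that calcitriol follows phospholipid through the preparation. We start at roughly 7 mol% drug in a tightly packed membrane already containing cholesterol, so some may be excluded and caught on the extrusion filter. More can leave during dialysis. The entire 100 µg in 400 mL would be only 0.25 µg/mL, so poor water solubility is little protection, especially with tubing and vessel walls to adsorb it. If we retained a tenth, we would see a tenfold shift with no difference in delivery. Size, zeta potential and phospholipid recovery could all look normal, and three batches could repeat the same loss.

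Other explanations are better covered. Anionic lipid or ethanol could alter maturation, but empty liposomes and vehicle would show that. Dying cells could lower CD86, but we have viability staining and the rise in ILT3. Amber vials limit light damage. None of these tells us how much drug we added.

I would conclude only that the preparation contains active calcitriol, because the risk of mistaking drug loss for poor delivery is substantial. I am confident of that ambiguity, though unsure how large the loss would be. The one change is to measure calcitriol in each finished batch near the time of dosing, by HPLC of a solvent-dissolved aliquot against the free stock, and plot against measured dose. If the curves converge, we work on loading and retention. If the gap persists, lower availability in culture becomes credible, and we turn to release and uptake.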